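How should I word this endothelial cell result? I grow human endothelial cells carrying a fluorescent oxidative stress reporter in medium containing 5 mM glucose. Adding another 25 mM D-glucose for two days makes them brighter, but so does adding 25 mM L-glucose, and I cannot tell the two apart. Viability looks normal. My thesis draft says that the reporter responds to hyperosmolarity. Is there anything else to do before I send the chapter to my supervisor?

The usual move is to subtract the L-glucose signal, find nothing left and call the response osmotic. That subtraction removes everything the sugars share, including their chemistry as reducing sugars. L-glucose tests the need for metabolism, but it can be biologically active, so for now your cause is unresolved. The essential missing condition is equimolar sorbitol, which is nonreducing.

1. Split one batch of cells four ways. Supplement the usual medium with water (W), 25 mM sorbitol (S), 25 mM L-glucose (L) or 25 mM D-glucose (D), adding equal volumes. Run them together, since comparing new sorbitol wells with old images confounds treatment with day.

2. Check the media with an osmometer if you can. Even equal readings do not guarantee equal loads on cells, because solutes enter at different rates.

3. Image after two days with fixed settings, and repeat with independent cultures.

4. Divide the change in mean signal as D − W = (S − W) + (L − S) + (D − L), putting a confidence interval on each term. Assuming additivity, these are the osmotic part, the nonosmotic part common to both sugars, and the part peculiar to D-glucose.

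5. Test each glucose against sorbitol directly. Failure to distinguish sorbitol from water could just reflect noise.

6. Read the pattern. If all three solutes brighten the cells alike, your sentence is probably right. If only the two glucoses do, write that the evidence favors a glucose effect independent of its metabolism.

7. If sorbitol gives an unclear answer, add a chemically unrelated osmolyte at matched osmolarity.

L-glucose is active for some readouts and inactive for others, so only this comparison can tell you about yours. Even a clear shared effect would not establish glycation or any other mechanism.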